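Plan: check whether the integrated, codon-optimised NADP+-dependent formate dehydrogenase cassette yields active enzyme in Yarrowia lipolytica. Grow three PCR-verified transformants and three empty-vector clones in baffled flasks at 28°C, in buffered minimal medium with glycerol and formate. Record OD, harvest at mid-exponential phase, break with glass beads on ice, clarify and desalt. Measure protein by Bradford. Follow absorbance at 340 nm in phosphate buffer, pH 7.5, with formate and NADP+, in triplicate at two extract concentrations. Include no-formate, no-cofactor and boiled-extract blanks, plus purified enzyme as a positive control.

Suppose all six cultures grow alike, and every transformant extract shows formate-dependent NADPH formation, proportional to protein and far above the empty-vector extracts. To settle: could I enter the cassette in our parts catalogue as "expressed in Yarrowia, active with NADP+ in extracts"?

Absorbance at 340 nm rises with either NADPH or NADH, and also with turbidity, so the trace alone does not identify the enzyme responsible. What matters is whether an extract lacking the cassette's product could give the described result.

The strongest alternative is the host's own formate dehydrogenases, which Yarrowia may induce during growth with formate. These prefer NAD+, and could generate a signal from carried-over cofactor, from NAD+ contaminating the NADP+, or from NAD+ released by phosphatases. Desalting removes most of the carried-over cofactor. More decisively, the empty-vector clones have the same native genes, grow in the same medium and meet the same reagents. Any of these routes would raise their rates too, whereas every transformant is far above them. An insertion that happened to activate a host gene is an unlikely explanation for all three.

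Other NADP+-reducing enzymes, such as glucose-6-phosphate and isocitrate dehydrogenases, need substrates that desalting depletes, and their residual activity would appear without formate. Scattering from lipid or precipitating protein should likewise appear in the blanks lacking substrate or cofactor. The boiled extract checks for non-enzymatic chemistry, and proportionality to protein supports a catalytic rate. Reoxidation of NADPH in the extract could lower the measured activity, but could not create it.

Similar growth among the six cultures does not contradict the assay. Glycerol supplies carbon and energy, and native metabolism may already provide enough NADPH, so an active enzyme need not confer an advantage. The experiment does not establish flux in living cells or a preference for NADP+ over NAD+, but the proposed entry claims neither. A blot is also unnecessary, because activity that depends on the cassette is itself evidence of expression.

Given those results, the cassette can be entered as "expressed in Yarrowia, active with NADP+ in extracts" without further work. The risk that host activity or an optical artefact explains the signal is small, and that wording can be used with high confidence.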